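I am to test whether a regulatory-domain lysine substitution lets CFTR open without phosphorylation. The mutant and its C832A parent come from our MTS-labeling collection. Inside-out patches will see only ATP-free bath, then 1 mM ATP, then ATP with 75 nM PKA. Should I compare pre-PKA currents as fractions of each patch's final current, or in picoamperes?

Leak is the obvious worry with small currents, but the ATP-free interval lets me subtract it.

I am also borrowing a stock construct, whose own responses could pass for my mutation's. In C832A, cytoplasmic MTSET can nearly triple current and MTSES can irreversibly suppress it, probably through remaining cysteines. Findings vary between labs, so a labeling experiment would need that checked. But both effects require a reagent, and none of my three solutions contains one. My positive charge is genetically encoded, so nothing is being attached to those cysteines.

That leaves the ordinary consideration that patches hold different numbers of channels. I will use the fractions, dividing leak-subtracted current in ATP by the PKA plateau, and compare mutant with parent as usual.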